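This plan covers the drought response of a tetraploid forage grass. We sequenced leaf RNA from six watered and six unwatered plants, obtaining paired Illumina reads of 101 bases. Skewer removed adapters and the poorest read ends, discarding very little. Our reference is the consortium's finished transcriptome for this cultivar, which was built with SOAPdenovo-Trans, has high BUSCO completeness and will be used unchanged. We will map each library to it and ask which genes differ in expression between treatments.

Read preparation will remain a light trim. Gentle cleaning becomes a hazard when the reads are fed into a SOAPdenovo-Trans assembly, where at k = 25 it can cost about half of the conserved genes otherwise recovered. Leftover errors or adapters probably disrupt the assembly graph, although that explanation is unproven. Such a job calls for error correction and a Q15 sliding window.

Here the reference is already finished, and our reads will only be mapped and counted. They never enter an assembly graph, so their trimming cannot remove genes from the reference. For counting, light trimming generally leaves more mapped reads, and error correction makes little difference.

We will therefore proceed in the usual way.

1. Map the Skewer output from each plant to the consortium transcriptome, using identical settings throughout.
2. Record mapping rates and summarise the counts by gene.
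3. Normalise for library size and composition, then test watered against unwatered plants, controlling the false discovery rate.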